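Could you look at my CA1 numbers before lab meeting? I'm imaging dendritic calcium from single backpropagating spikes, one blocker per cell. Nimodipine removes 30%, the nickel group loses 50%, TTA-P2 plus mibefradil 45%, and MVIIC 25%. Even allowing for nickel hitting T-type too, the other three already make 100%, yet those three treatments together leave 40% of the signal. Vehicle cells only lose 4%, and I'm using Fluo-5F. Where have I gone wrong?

Your measurements may be fine. The mistake is treating each percentage as one channel's share, which only works if the drugs are selective and leave the spike unchanged. Three things could explain the excess, likeliest first.

- The blockers overlap. Mibefradil also inhibits R-type, L-type and sodium channels at micromolar concentrations, and nimodipine at 10 µM or more can inhibit T-type. Your 45% therefore probably includes calcium counted elsewhere. Repeat with 1 µM TTA-P2 alone and about 3 µM nimodipine. Nickel hits both T-type and R-type, so use 50 µM after TTA-P2 to estimate R-type.
- The drugs shrink the backpropagating spike. A smaller spike recruits less of every subtype, so each drug gets credit for channels it never blocked. Suspect this if the block grows with distance or the somatic spike changes, and try imaging within about 50 µm of the soma. It may not happen in CA1, so check with a dendritic patch or voltage dye at your imaging site, starting with the T-type blockers. A stable somatic spike won't rule it out.
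- Calcium release from stores amplifies the signal, so several blockers each remove the same amplified component. This is less likely with single spikes, but pretreatment with 30 µM CPA would test it.

Fluo-5F saturation would push the other way, making individual blocks look too small relative to the combination. Correcting for rundown only brings the comparison to about 88% versus 56%, though check the confidence intervals, since you are summing three separate groups.

The surviving 40% is plausible. R-type is prominent in CA1 dendrites, and MVIIC blocks P/Q channels slowly, so make sure its effect had plateaued.

The quickest useful experiment is TTA-P2 alone, followed by mibefradil in the same cell. A substantial second drop shows that your 45% was not all T-type. Then add the cleaner blockers cumulatively, varying the order between cells and finishing with 100 to 200 µM cadmium. If each drug's effect still depends on order, or you haven't confirmed that the local spike is unchanged, report drug sensitivity rather than channel shares.

For lab meeting, show each treatment and the combination as separate bars with individual cells, labelled by drug. Say that spike changes may contribute, and don't rank the subtypes yet.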